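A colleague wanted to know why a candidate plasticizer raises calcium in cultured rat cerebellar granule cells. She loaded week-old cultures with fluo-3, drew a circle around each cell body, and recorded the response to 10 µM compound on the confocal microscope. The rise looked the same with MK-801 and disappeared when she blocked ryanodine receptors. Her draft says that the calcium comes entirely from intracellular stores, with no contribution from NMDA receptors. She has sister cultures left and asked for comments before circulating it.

The data support a narrower sentence: "The somatic rise depends on stores, and NMDA receptor involvement elsewhere is unresolved." Her two inhibitors agree, but both were read in the cell body. A compound can give exactly this pattern while driving substantial NMDA receptor influx, probably because somata are rich in stores and the receptors concentrate on dendrites.

The most valuable addition is a direct influx measurement. She should add ⁴⁵Ca with the compound for ten minutes, wash with ice-cold calcium-free buffer containing 2 mM EGTA, lyse, and count.

Both uptake and new imaging should cover vehicle and several concentrations, since somata may become sensitive to MK-801 only at higher ones. Each needs four conditions: no blocker, 0.5 µM MK-801, store blockade, and both. She should confirm that the MK-801 blocks a glutamate response. For stores, she can try 200 µM ryanodine plus 2.5 µM bastadin 12, as ryanodine alone sometimes fails.

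Her fields and focal planes must include neurites. Using fixed rules on baseline images, she should mask somata, neurites, and all cellular area, and check that each mask detects an NMDA response. Neurites need their own mask because bright somata can dominate an average. After subtracting background, she should calculate (F − F₀)/F₀, with F₀ as each mask's baseline, at about one and five minutes. Block may be clearer at the later time.

The blockers shift basal uptake themselves, so she should use fractional block = 1 − (compound with blocker − blocker alone)/(compound − vehicle). Fluorescence and uptake measure different quantities and cannot be merged into source percentages.

If MK-801 blocks evoked uptake, NMDA receptors are involved, possibly indirectly. If that uptake survives store blockade, it probably does not require release. The dendritic explanation is an inference from limited evidence, so her neurite images will test it but cannot replace the counts.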